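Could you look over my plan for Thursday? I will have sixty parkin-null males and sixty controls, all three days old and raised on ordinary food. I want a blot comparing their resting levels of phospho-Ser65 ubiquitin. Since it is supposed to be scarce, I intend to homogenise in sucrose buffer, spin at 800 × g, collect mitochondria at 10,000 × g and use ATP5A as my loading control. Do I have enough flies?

You have plenty, but put them straight into detergent, because that mitochondrial prep can hide most of your effect. In these mutants the mark sits on enlarged, broken mitochondria, which probably miss your final pellet. Nobody has established where they go. Your ATP5A bands could still look perfect, since those organelles are depleted of it.

Make three independent pools of 15 flies per genotype. Give each 180 µL of chilled RIPA containing protease and phosphatase inhibitors, plus 1.4 mm ceramic beads. Beat for three 10-second bursts, cooling in between, and rest the tubes on ice for 10 minutes. Centrifuge for 5 minutes at 21,000 × g, transfer 90 µL, centrifuge that for another 10 minutes and keep 50 µL. Run 30 µg in LDS buffer and quantify against total protein.

Expect strong mutant lanes and nearly empty controls, whose trace amounts fall below detection. Confirm that the deubiquitinase USP2 removes the signal. For a positive control, feed wild types 5 mM paraquat for three days.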